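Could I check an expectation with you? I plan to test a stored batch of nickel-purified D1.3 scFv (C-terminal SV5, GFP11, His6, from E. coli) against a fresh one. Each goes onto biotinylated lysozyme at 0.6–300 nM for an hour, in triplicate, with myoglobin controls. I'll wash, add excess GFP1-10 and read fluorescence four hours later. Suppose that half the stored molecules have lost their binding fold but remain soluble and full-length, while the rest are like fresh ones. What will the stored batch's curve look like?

Let's draw fluorescence against the log of total scFv concentration. Assuming the lysozyme is immobilised, the fresh batch rises to a plateau set by the number of accessible sites. In the stored batch, every molecule still carries GFP11, but only half can bind, and we wash the others away before adding GFP1-10. So a well given 20 nM stored protein behaves like one given 10 nM fresh protein. The inactive molecules don't occupy sites, so enough stored material can still fill them all.

Could the misfolded molecules stick to the well and light up anyway? To distort the curve, they would have to survive washing in amounts comparable to the specific binding. That is unlikely for soluble protein in blocked wells at these concentrations, and general stickiness would show up on myoglobin.

We might also worry about dissociation during the four-hour development. But an scFv that lets go after the last wash stays in the well and still complements GFP1-10. Losses during washing should be proportionally the same for both batches, because the molecules that bound are identical.

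Finally, do we go high enough to see the plateau? Taking a rough midpoint of 10 nM, the top dose gives about 97% occupancy for fresh and 94% for stored. The midpoint would have to approach 100 nM, through weak binding or a large antigen excess, for the top points to separate much. Even then, the horizontal shift would be the same.

So we expect a curve of the same shape, shifted twofold to the right (0.3 log units) and approaching the same plateau. It gives about half the fresh signal at concentrations well below the midpoint and nearly catches up by 300 nM. The apparent EC50 doubles, although the surviving molecules' affinity is unchanged.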